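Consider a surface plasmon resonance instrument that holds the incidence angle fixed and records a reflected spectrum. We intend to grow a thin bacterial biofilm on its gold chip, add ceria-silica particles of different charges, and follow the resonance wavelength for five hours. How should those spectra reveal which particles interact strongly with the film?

Dip position mainly follows refractive index near the gold. To first order, its shift is a particle contribution plus a biofilm contribution, so loss of basal biomass can mask arriving particles.

Dip depth depends on damping. For internal loss a and radiative coupling b,

Rmin ≈ [(a − b)/(a + b)]².

Assume that a is at least b, and that particles reaching the base increase a by scattering or absorption. Rmin then rises, whichever way the dip moves. The particle step is likely rather than established, since restructuring could also add loss.

In angular scans of day-old Staphylococcus aureus films given roughly 190 nm coated ceria-silica, position falls for about eight hours at every charge, while Rmin rises only for cationic particles. That is reason to check a spectral instrument for the same behaviour.

Fit position and depth without rescaling the dip, calculate ΔR = Rmin(t) − Rmin(injection), and subtract a particle-free control. Compare this with brightness-calibrated images of hydrated films at 3–4 hours. We will test ΔR as the early readout and extend wavelength tracking to 24–48 hours.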